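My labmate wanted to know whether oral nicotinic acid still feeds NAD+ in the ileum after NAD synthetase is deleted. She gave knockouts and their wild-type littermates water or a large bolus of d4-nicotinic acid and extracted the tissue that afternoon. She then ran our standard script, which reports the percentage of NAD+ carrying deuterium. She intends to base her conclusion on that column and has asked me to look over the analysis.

A quick reading of that column could declare nicotinic acid useless in knockouts even if it substantially raised their NAD+. Deuterium tracks only the ring. BST1 can remove that ring from nicotinic acid riboside and attach the animal's own nicotinamide, giving unlabeled nicotinamide riboside, which needs no synthetase to become NAD+.

The essential correction is to replace percentages with amounts. She should quantify M+0 through M+4 per milligram of ileum, correct for natural isotopes, and sum them. Within each genotype, she should subtract the water group's mean from the dosed mean for total, unlabeled and labeled NAD+, attaching confidence intervals. The change in total tells her whether the dose worked.

The isotopes then suggest how. Littermates should gain mostly M+3, since redox cycling strips one deuterium. An unlabeled gain in knockouts points to base exchange if labeled nicotinic acid riboside and unlabeled nicotinamide riboside also rise. Otherwise, slower NAD+ consumption remains a possible explanation. BST1's role in living animals is unproven, and naming it would require showing that its deletion abolishes the gain.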